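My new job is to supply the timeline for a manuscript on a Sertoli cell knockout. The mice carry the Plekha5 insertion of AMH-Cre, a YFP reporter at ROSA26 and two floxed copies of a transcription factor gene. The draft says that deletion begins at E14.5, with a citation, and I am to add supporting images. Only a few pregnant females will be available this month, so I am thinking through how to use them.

A deletion date is an upper bound on onset, set by which ages were examined and how sensitive the assay was. Leftover RNA and protein also outlast the excised DNA. With this Cre, practically every Sertoli cell can be YFP-positive at E12.5, although the target protein may linger until E13.5. Imaging E14.5 alone would seem to confirm our sentence whether it was right or wrong.

My first litter therefore goes to E12.5. If labeling is complete, the next goes to E11.5, sexed by PCR, since only an earlier sample can bracket onset. I will move on to E13.5 and E14.5 only while protein persists.

Using WT1 and cord position to find Sertoli cells, I will score YFP per embryo, then score protein loss among the labeled cells. Labeled cells that still stain need not mean failure, and I can sort them to test excision by PCR.

Results differ between laboratories, so our own sections must decide. Unless I find an unlabeled stage, the manuscript will say "recombined by" my earliest fully labeled age.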